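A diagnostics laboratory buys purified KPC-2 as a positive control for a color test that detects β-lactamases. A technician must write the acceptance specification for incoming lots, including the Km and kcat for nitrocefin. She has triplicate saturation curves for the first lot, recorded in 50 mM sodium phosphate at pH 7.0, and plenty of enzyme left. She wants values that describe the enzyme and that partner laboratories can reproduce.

**Question 1. Can her present curves supply those values?**

They supply only apparent values. Phosphate inhibits KPC-2 competitively, probably by occupying the pocket for the substrate's carboxylate. With a Ki of about 7 mM, the predicted Km multiplier is 1 + 50/7, or roughly eight, while kcat barely moves. The real factor depends on conditions, but expect severalfold increases in both Km and inhibitor IC50. The curves still fit well, so a sound lot could seem defective beside one tested in another buffer.

**Question 2. Which assay solution should she specify?**

She should specify 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA. For 500 mL, she dissolves 1.19 g HEPES free acid, 4.38 g NaCl and 50 mg BSA, brings the pH to 7.0 with NaOH at the assay temperature, and makes up the volume. HEPES must stay dilute because it also raises Km at high concentration. Any phosphate from the supplier's stock must end up below 0.5 mM, which predicts under 10% bias.

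**Question 3. How can she establish whether a buffer interferes?**

1. She prepares it at 10, 25, 50 and 100 mM, all at pH 7.0.
2. She calculates each ionic strength as I = ½Σcz², where c is concentration and z is charge, counting every ion including counterions.
3. She adds NaCl to bring all four to one ionic strength, since salt alone alters rates.
4. She measures replicated nitrocefin saturation curves in each solution.
5. She fits everything globally to v = Vmax[S]/(Km(1 + [B]/Ki) + [S]), with [B] as buffer concentration, and compares this with mixed inhibition by an extra-sum-of-squares F-test.
6. She examines the separate fits, where a climbing Km and unchanged kcat point to competition.

Finally, she chooses a concentration far below Ki and writes the buffer identity, concentration and salt into the specification.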